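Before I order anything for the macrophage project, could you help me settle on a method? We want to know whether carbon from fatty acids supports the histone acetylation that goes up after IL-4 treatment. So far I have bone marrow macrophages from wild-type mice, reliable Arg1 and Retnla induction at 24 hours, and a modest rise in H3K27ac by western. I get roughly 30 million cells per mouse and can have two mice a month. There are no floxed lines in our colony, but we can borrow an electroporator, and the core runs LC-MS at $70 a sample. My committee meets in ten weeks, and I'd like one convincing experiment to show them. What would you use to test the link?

I'd trace uniformly labelled 13C-palmitate into histone acetyl groups by LC-MS, which tests the carbon source directly.

- Give 100 µM BSA-conjugated tracer for 24 hours, with or without IL-4, in medium with delipidated serum and carnitine.
- Use about 3 million cells per condition, adding a 13C-glucose positive control and an unlabelled control, both with IL-4.
- Acid-extract histones and measure the two-dalton shift on acetylated peptides, including H3K27ac and the more abundant H3K14ac and H3K23ac.

Four conditions from three mice cost $840. Confirm that the core handles histone peptides, then pilot one mouse, checking that Arg1 induction survives the medium change. Otherwise, ask about measuring acetate from hydrolysed histones.

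To test dependence later, electroporate Cas9 targeting Cpt1a. Avoid high-dose etomoxir, which disrupts CoA levels and IL-4 responses independently of CPT1.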